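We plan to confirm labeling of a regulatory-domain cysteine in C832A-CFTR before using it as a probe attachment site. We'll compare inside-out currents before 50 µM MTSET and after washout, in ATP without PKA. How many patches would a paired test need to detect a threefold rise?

That test assumes that a background adopted for convenience has no effect, yet engineered stocks can create signals themselves. Deleting a Vibrio matrix gene to prevent clumping can make a regulator appear to repress a promoter it normally barely touches, possibly through feedback.

If C832A responds by itself, your test could certify an unlabeled site. Indeed, MTSET can raise its current two- to threefold regardless of PKA, probably via native cysteines, and washing doesn't undo the rise before PKA. MTSES is no substitute, as 50 µM can cause strong, irreversible inhibition.

The evidence across labs is mixed, so pilot the parent first. Use its scatter to size a comparison of log fold increases between mutant and parent. Responsive sites can reach four to seven times background, and only a significant difference from the parent supports labeling.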